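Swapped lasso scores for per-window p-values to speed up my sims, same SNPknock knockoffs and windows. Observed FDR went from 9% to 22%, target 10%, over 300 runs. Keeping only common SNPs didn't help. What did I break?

You probably exposed a weakness the knockoffs already had. Marginal p-values are valid with exact knockoffs, but SNPknock's fitted HMM only approximates real LD. If a null window tags a causal SNP better than its knockoff does, the real window wins too often. Lasso likely hid this because the causal SNP absorbs the signal in the joint fit. Common SNPs can have the same problem, so filtering is no safeguard.

I'd check these, likeliest first:

1. The knockoffs miss some LD. See whether false windows cluster around causal SNPs, and whether their real SNPs correlate more strongly with those SNPs than their knockoffs do. Then retest the null windows with the true causal SNPs as covariates. If an excess of positive W falls back to about half, leakage is your answer. More HMM states or better phasing may help, but even the recommended 50 states can leave FDR above target.

2. The new statistic is asymmetric or wrongly thresholded. Use W = log10(p_knockoff) minus log10(p_real), with identical tests, covariates, weighting rules and NA handling, and the knockoff+ threshold (offset = 1). Compute log p-values directly to avoid underflow. Swapping a window's real and knockoff columns should exactly flip its W.

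3. The scoring changed. Count a window as true if it contains any causal SNP, and average the false discovery proportion over all runs, with empty runs counted as zero. If windows overlap, try disjoint ones, since shared SNPs fall outside the standard guarantee.

If it's still unclear, simulate genotypes from the fitted HMM and build knockoffs with those same parameters, making them exact. With disjoint windows, FDR at or below 10% implicates model fit, while continued inflation implicates your code.

To keep p-values, switch to sequential regression knockoffs, as in KnockoffScreen, which model local LD directly and are fast to generate. Each SNP is regressed on nearby correlated SNPs outside its tightly linked cluster and their existing knockoffs, then permuted residuals are added to the fitted values. Returning to lasso is also sound, given your 9%. To recover speed there, keep the top few thousand SNP pairs ranked by the smaller of their real and knockoff p-values, always retaining both members, and fit on those. Recheck FDR after either change, since the generator and score must be validated together.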